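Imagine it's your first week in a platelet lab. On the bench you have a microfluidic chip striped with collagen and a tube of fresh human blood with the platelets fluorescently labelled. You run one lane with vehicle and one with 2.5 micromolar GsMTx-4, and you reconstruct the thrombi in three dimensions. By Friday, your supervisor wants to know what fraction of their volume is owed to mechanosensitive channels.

You'll be tempted to divide one lane by the other. But what else does your inhibitor touch? At that dose, it takes roughly 40% off calcium signals through P2X1, which is opened by ATP. Ectonucleotidases keep P2X1 working in blood, and it helps build thrombi. So you could be crediting force with work done by ATP.

You need two more lanes from the same donor, with solvent matched throughout. Give both 1 micromolar NF449 to shut P2X1 down, and give one GsMTx-4 as well. That's the pair that matters, because GsMTx-4 has no P2X1 activity left to remove.

Divide the combination's volume by the volume with NF449 alone, subtract from one, and multiply by a hundred. Also report the difference between those lanes as a percentage of vehicle, and say which figure is which.

And prove your block. In Fura-2-loaded washed platelets with apyrase and external calcium, NF449 should wipe out the response to 10 micromolar α,β-methylene ATP. On Friday, call your answer P2X1-independent and GsMTx-4-sensitive. To call it Piezo1, you'd need genetics.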